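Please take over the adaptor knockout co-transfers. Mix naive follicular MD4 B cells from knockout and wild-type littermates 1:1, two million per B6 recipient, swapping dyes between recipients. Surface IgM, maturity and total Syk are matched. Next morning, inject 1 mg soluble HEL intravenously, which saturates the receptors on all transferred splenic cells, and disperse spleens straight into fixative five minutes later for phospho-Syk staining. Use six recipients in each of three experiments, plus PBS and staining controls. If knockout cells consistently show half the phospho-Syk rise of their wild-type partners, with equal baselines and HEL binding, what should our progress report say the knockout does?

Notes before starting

Before drafting anything, I need to settle whether half the phospho-Syk rise could appear in cells whose signalling is normal. Unequal access to antigen is the likeliest route. An adaptor knockout might lodge in a different part of the spleen overnight and meet blood-borne antigen later. But HEL is only about 14 kDa and enters follicles quickly, a milligram saturates all the transferred cells, and binding is equal. Position has little room to produce a twofold difference.

Could the cells simply start with different equipment? MD4 cells carry IgD as well as IgM, so matching IgM alone would leave a gap, but equal HEL binding at saturation covers total receptor. Maturity and total Syk match too. Those facts and the equal baselines argue against anergy or prior activation, and B6 hosts have no HEL to desensitise them overnight.

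Handling deserves a thought, since phosphorylation can change within seconds of disturbing a spleen. Here the tissue goes straight into fixative, and both genotypes share the mouse, the delay and the staining tube. Dye toxicity or spillover into the phospho channel would follow the label, which the swap would expose. Eighteen paired comparisons across three experiments should be ample for a consistent halving.

That leaves timing. A lower value at five minutes could reflect a smaller peak, a slower rise or faster dephosphorylation. Each of those is still a real change in the knockout cell's response, so I only need to state when we measured it. We aren't claiming that the adaptor recruits Syk directly or that antibody responses suffer.

I'll run it as handed over. If the result comes out as described, I'm confident in reporting that loss of the adaptor causes a B-cell-intrinsic impairment of proximal BCR signalling in vivo, reducing antigen-induced Syk phosphorylation in naive follicular MD4 cells by about half, relative to co-transferred wild-type cells, five minutes after soluble HEL.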